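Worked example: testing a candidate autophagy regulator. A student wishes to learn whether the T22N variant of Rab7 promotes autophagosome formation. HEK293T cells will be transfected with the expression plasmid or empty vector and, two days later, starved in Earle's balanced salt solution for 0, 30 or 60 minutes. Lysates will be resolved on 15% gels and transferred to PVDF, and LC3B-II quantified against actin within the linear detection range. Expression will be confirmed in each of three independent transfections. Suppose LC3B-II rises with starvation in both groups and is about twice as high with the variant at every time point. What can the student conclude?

LC3B-II is made when LC3B is attached to lipid on forming autophagosomes, and much of it is destroyed after they fuse with lysosomes. Its abundance therefore rises with either faster production or slower clearance. Rab7 supports late maturation and fusion, and T22N is a dominant-negative variant that binds GTP poorly. Impaired clearance is thus the expected effect, and it could readily double LC3B-II over two days. That also fits the difference already present at time zero. The rise during starvation does not settle the matter, because starvation stimulates production in both groups.

The student can conclude that T22N causes LC3B-II to accumulate, but cannot conclude that it promotes autophagosome formation.

To distinguish the explanations, the student should repeat the experiment with and without saturating bafilomycin A1, for example 100 nM for two hours. Increased formation would give a larger drug-induced increment with the variant. A clearance block, the likelier outcome, would give a smaller increment, with the vector control catching up towards the variant.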